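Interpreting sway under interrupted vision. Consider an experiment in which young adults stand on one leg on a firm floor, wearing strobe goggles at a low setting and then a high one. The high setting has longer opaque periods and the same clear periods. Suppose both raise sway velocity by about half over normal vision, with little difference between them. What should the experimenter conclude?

Most people would first conclude that losing more vision makes no further difference. Higher settings can indeed fail to add sway in this task, but the cause is unknown. Lengthening the opaque phase raises occlusion, opaque / (clear + opaque), while lowering frequency, 1 / (clear + opaque), so occlusion was never varied alone. Practice could also have helped the second condition. Report both quantities, treat the settings as categories, and retest in both orders where safe. For now, conclude that both settings challenge balance, and do not call them graded steps.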